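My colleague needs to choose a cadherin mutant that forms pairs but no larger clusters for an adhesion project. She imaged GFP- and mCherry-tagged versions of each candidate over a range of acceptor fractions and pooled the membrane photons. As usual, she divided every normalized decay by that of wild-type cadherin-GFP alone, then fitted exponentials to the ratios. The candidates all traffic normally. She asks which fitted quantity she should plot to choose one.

The denominator needs fixing before any plot can guide her choice. Even a well-trafficked point mutant may differ from wild type in donor-only lifetime by as much as FRET would change it. Division then turns a shorter baseline into a false transfer component, while a longer one lifts the tail and conceals interacting donors. Either could make her pick the wrong cadherin. Whether her candidates are affected can only be settled by measurement, as these shifts are poorly understood.

She should repeat the imaging with a same-session donor-only sample for every candidate, and form ε(t) = fDA(t)/fD(t) from that candidate's two normalized decays. She can then fit ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), allowing for the instrument response and adding terms only as residuals demand. Here xᵢ are donor fractions and kᵢ are transfer rates.

The quantity to plot against acceptor fraction is Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ, with the candidate's own donor lifetime as τD. A flat trend with growing Σxᵢ supports dimers. A rise suggests larger assemblies if crowding is excluded, although exact stoichiometry remains model-dependent.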